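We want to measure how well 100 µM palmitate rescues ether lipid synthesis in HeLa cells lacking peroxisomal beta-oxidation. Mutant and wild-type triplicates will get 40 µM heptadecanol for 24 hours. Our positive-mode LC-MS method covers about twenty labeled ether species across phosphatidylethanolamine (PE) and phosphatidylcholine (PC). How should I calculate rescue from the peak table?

Your table spans two families, and collapsing it would let an indifferent family blunt a responsive one. Likewise, pooling DNA regions from a whole tissue can bury the evidence for a gene regulator that acts in one cell type.

Your responsive family is PE, which palmitate almost fully restores in the mutant. Labeled ether PC stays level there and falls markedly in wild type, possibly displaced by palmitate-containing diacyl PC. A grand total would understate the mutant's fold recovery while lowering your reference.

Calculate the classes separately. Normalize PE(O-39:7) to a PE(14:0/14:0) standard and PC(O-37:4) to PC(14:0/14:0), divide by protein, and subtract matched cultures without heptadecanol. Take the mutant's PE increase as rescue, comparing its level with untreated and supplemented wild type, and list PC as secondary.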